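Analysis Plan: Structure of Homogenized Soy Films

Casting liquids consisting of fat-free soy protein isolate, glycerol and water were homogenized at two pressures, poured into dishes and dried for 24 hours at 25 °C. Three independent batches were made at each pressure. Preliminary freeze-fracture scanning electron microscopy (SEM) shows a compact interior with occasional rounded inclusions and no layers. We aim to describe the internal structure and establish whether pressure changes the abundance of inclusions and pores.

The formulation contains no wax or other lipid. That matters because, in slowly dried emulsion films, wax can collect at the upper and lower faces while a fracture still looks unlayered. Such films need lipid-stained optical sections and inspection of both surfaces before they are called dispersed. Here there is no fatty phase to segregate or to stain. Our questions concern pores, particles and cracks, which produce the relief that SEM records well, so we will use the standard fracture analysis.

1. We will cut three strips from each batch at predetermined positions, measure their thickness and desiccate them under identical conditions.
2. Strips will be fractured under liquid nitrogen, mounted edge upward and sputter-coated. Any that bend or smear will be replaced, and the replacement recorded.
3. Each strip will provide one full-thickness overview and five evenly spaced fields at 2000×, with instrument settings held constant.
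4. An analyst unaware of the pressure will count and size inclusions and pores, using one minimum size for all images. Counts will be divided by the area examined. Cracks and visible boundaries will also be recorded.
5. Values will be averaged within each batch. The batch is the unit of replication, since treating neighboring fields as independent would greatly overstate precision.
6. We will present all batch means and the difference between pressures with its 95% confidence interval, recognizing that three batches per setting can reveal only large effects.

If the full set agrees with the preliminary images, we will describe the films as compact single layers containing occasional inclusions consistent with protein aggregates. Figures will show the fields closest to the median count for each pressure.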